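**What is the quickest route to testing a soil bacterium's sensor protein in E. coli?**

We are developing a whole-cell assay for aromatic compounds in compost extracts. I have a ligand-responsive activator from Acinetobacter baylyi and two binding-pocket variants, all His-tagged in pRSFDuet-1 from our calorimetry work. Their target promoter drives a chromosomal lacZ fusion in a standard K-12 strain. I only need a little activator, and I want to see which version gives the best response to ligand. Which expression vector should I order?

You may already own a suitable one. The usual advice is that a T7lac construct is silent, or just leaks at a fixed rate, outside a DE3 strain. However, a high-copy one can make useful amounts of a regulator without T7 polymerase, and IPTG can adjust the amount. Transcription by the host enzyme through the LacI-controlled operator would explain this, but that remains unproven. Try the following before spending a week on cloning.

1. Confirm that your strain has no equivalent activator and no functional native lacZ, which IPTG would induce.
2. Transform it with each of the three plasmids and with the empty backbone.
3. Set up cultures at 0, 3, 5, 10 and 15 µM IPTG, and add 100 and 1000 µM to see how high expression goes. The low series matters most, because jumping to a purification dose could skip the range you want.
4. Harvest everything at the same density, such as OD600 0.6. Run an anti-His immunoblot and normalize the bands to total protein.
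5. Pick a separate dose for each version so that protein levels agree. A poorly expressed variant may need far more IPTG. If one cannot be matched, leave it out of the ranking, since low abundance could look like poor sensing.
6. Assay β-galactosidase with and without ligand at those doses. Run the empty backbone at every dose to catch effects of IPTG itself, and do not assume that uninduced cells contain no activator.

The evidence for this shortcut is limited to a single regulator, backbone and host background. Doses may not transfer, and a blot will not tell you whether all cells express equally. If your pilot shows no protein or no change with IPTG, order a vector with a promoter that E. coli recognizes. If the finished sensor needs activator expression fully off or very low, use a tightly regulated low-copy or chromosomal construct.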